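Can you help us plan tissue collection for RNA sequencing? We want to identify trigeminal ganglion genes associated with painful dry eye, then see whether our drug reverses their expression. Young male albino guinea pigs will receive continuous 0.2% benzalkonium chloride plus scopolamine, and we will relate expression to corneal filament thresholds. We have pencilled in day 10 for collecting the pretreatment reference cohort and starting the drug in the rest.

Move both to the hypersensitive period. Around day 10, experience shows that these corneas are swollen, sometimes ulcerated and almost numb, so your pain signature would come from animals that barely feel the filament. They become hypersensitive by day 21 with dosing unchanged. Continue induction as welfare allows, under veterinary monitoring with humane endpoints. On day 21, confirm largely healed ulcers and greater sensitivity than in saline controls, then collect the reference ganglia. Treat the remaining animals on days 22 through 35, still inducing, and collect them alongside untreated model animals.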